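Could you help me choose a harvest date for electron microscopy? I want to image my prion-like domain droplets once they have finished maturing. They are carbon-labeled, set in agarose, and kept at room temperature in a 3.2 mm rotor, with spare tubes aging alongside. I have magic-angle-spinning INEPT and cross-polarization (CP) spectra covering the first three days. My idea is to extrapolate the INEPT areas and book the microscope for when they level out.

Extrapolating a decay is the common choice, but it predicts an endpoint that may never occur. After a shallow dip, INEPT can grow and sharpen for weeks despite accumulated solid, probably because the protein still in liquid tumbles faster and loses less signal during transfer. Here is my plan.

1. Fit your early CP and INEPT slopes independently. Even your first spectrum may contain solid, which can form within hours.
2. Record both weekly, allowing for two or three months. INEPT can continue upward after CP flattens, so CP alone cannot set your date.
3. Harvest when both areas and the linewidths show no trend over several sessions, allowing about 10% intensity scatter. If they never settle, report the sample's age without calling it mature.
4. If INEPT climbs, measure proton and carbon T2 to test for faster motion. Confirm that droplets persist, and run spare-tube supernatants on a gel, looking for fragments or a strengthening intact band.

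Not every laboratory sees this pattern, so keep the booking provisional until your weekly spectra show what your protein does.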